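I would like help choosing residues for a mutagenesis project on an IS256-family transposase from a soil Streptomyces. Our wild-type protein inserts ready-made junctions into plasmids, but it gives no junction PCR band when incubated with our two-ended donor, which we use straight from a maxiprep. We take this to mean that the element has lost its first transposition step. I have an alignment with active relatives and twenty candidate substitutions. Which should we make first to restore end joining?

Make none until you know that end joining is really lost. Maxiprep donor is largely supercoiled, and a transposase that integrates well into supercoiled DNA may form detectable junctions only on linear donor. Open your plasmid at one backbone site, preserving the ends and flanks, and then add wild-type protein. Run equal uncut donor and a protein-free control, digest the uncut sample after stopping, and repeat the PCR. Sequence-confirmed junctions would mean there is no lost step to restore. The precedent is a single enzyme, so test both forms before ordering mutants.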